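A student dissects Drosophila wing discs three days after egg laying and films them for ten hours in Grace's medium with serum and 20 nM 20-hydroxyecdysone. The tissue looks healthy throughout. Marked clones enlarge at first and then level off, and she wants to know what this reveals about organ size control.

**These discs are only early third instar. Why does that matter?**
Her medium was developed mainly for older discs. Extracellular adenosine, which larvae clear enzymatically, can inhibit proliferation in culture.

**What should she change first?**
She should add adenosine deaminase at 8.3 ng/ml, before trying insulin. Methoprene reportedly gives no benefit.

**How can she tell whether the medium caused the plateau?**
Support for the enzyme is qualitative, so she should culture siblings with enzyme or vehicle from dissection, scoring late volume growth and mitoses. Prolonged growth would show that the plateau depended on the medium.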